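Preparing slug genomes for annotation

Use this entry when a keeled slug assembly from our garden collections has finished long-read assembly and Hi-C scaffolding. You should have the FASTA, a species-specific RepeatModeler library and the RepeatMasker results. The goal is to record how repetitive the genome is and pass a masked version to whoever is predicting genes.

1. Hardmask interspersed repeats in a spare copy to prevent double counting.
2. Scan it with Tandem Repeats Finder (`2 7 7 80 10 50 500 -d -h -l 10`). Never skip this, because the earlier tools seek dispersed elements and short units and can miss most tandem DNA.
3. Merge both sets of hits as zero-based intervals, since hits overlap. Record merged length over assembly length.
4. Softmask the original with those intervals, so arrays are masked too.
5. Give class ranges using HiTE, because classifications can differ despite similar interspersed totals.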